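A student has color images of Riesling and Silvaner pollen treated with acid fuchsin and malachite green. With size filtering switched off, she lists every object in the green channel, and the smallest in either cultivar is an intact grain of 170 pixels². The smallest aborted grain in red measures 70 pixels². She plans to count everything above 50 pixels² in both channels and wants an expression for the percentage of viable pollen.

A common cutoff ordinarily serves both channels, but it fails if it admits stained droplets outside grains, which register only in green. With V viable grains, A aborted grains, and B counted droplets, red gives V + A and green gives V + B. The estimate is therefore 100B / (V + A) points too high. Removing B would require a green cutoff just below the smallest viable grain.

Her smallest green object is already an intact grain, so B = 0. She should keep her cutoff and calculate 100 × green / red from the summed counts.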